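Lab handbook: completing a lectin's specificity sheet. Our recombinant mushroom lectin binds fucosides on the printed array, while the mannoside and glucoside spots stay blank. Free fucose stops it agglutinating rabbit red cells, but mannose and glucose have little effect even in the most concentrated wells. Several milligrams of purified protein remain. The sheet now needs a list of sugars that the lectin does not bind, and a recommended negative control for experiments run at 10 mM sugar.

These data arise from two restricted tests. An array spot lights up when the lectin accepts a sugar tethered through its anomeric carbon. Agglutination stops when a sugar fills the sites that grip red cells. A separate pocket that buries the anomeric hydroxyl registers in neither, so mannose could fail both tests and still bind as tightly as fucose. How often this happens is unknown, so check each candidate.

1. **Titrate free sugars by isothermal titration calorimetry.** This step matters most, because it needs neither tether nor reporter. Include fucose, mannose, glucose and another candidate control.
2. **Start with about 50 µM lectin and twenty 2 µL injections of 20–50 mM sugar.** Match the buffers and subtract sugar-into-buffer heats, since dilution also produces a signal. Adjust concentrations to finish severalfold above the dissociation constant, Kd.
3. **Calculate c = n[protein]/Kd.** Below about 1, the stoichiometry n is poorly determined. Fix it at several plausible values and confirm that Kd barely moves.
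4. **Divide each sugar's IC50 and Kd by the fucose values.** Ratios within a few fold fit shared sites. A much larger IC50 ratio suggests binding elsewhere.
5. **Test any mismatch.** Repeat with saturating fucose in both cell and syringe, because independent binding should survive. Alternatively, solve the structure of the complex.
6. **Choose the control by occupancy, [sugar]/(Kd + [sugar]).** Weak binding matters at 10 mM, where even a Kd of 40 mM fills a fifth of the sites. Subtracting a control that binds would be expected to understate stabilisation in a thermal shift assay.
7. **Repeat flat titrations at another temperature.** Real binding sometimes produces almost no heat.

Until this is done, record only that the immobilised glycosides were not bound and the free sugars competed poorly. Mark their solution affinities as undetermined.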